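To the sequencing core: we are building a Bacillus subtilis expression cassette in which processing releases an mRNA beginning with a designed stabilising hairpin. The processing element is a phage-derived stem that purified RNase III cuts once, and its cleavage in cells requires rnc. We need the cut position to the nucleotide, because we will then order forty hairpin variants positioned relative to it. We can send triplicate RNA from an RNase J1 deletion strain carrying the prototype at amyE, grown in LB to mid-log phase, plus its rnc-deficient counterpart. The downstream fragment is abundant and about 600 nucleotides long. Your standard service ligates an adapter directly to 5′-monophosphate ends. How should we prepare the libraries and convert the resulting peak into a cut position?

The end I need comes from a single RNase III cut, which leaves a 5′ monophosphate, so it already suits direct ligation. Pyrophosphatase treatment would only admit primary transcripts, and kinase treatment would admit breakage products.

Could the end move before capture? RNase J1 might remove nucleotides within seconds, against a fragment lifetime of minutes, so wild-type RNA could show the edge of the protective hairpin instead of the cut. Your deletion removes that fast competitor. RNase J2 remains, but its exonuclease activity is far weaker, and I would expect at most a small downstream shoulder. Trimming from the 3′ side cannot shift this coordinate.

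The hairpin could hinder ligation, although that mainly costs reads. If your fragment supplies even a thousandth of ligatable ends, five million reads would give five thousand, and a tenfold penalty still leaves hundreds. Bias would mislead only if a rare, trimmed neighbour ligated much better, and trimming towards the hairpin should generally make the end less accessible.

Length matters more mundanely, since a small-RNA size selection would discard a 600-nucleotide fragment. Ligating first and shortening afterwards preserves the informative junction. Reverse transcriptase stalling is harmless to the position, because a stalled copy never reaches the adapter. Indirect effects of losing rnc also worry me little, given that the purified enzyme cuts this stem.

I would therefore use the standard ligation on intact, otherwise untreated RNA from all six samples, followed by random-primed reverse transcription and adapter-specific amplification. I would remove the adapter exactly, align to your actual cassette without soft clipping, and count only the first base after the junction. If the dominant peak is at position N, the cut lies between N−1 and N, and N is the first nucleotide of your released mRNA. Before you order the variants, I would check that the same base dominates all three replicates and collapses without rnc. I am quite confident that this will give the true cut to the nucleotide.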